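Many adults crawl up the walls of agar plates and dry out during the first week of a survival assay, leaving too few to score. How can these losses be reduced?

A palmitic acid barrier is the most direct fix, together with keeping the lawn attractive.

1. Run 10 mg/mL palmitic acid in ethanol around the agar edge and let it dry before adding worms. Treat all groups alike.
2. Seed a generous central lawn, well clear of the walls, and transfer before food runs low.
3. Use 6 cm plates with about 20 to 30 worms, boxed to limit drying.
4. Exclude males unless you need them, since they leave food to search for mates.

If losses cluster in one treatment, it may be aversive, so try a lower dose or liquid culture. Censor dried worms at the last day seen alive, report losses by group, and start with 120 to 150 per condition until the problem is controlled.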